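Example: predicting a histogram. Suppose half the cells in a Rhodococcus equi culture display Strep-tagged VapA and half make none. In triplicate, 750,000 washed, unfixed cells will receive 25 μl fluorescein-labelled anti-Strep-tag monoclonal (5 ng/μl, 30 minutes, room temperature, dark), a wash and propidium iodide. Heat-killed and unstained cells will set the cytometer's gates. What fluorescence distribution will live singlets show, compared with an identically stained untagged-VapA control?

I'm borrowing a stain developed largely for animal cells, which assumes that intact cells exclude antibody and bind little of it nonspecifically. Does Rhodococcus qualify? IgG cannot cross its intact envelope, and cells damaged enough to admit it should take up the much smaller propidium iodide and be excluded.

Could the capsule or waxy mycolic acid layer hold antibody? Some might stick, but it would have to rival the specific signal to merge the populations. That seems unlikely for a washed monoclonal against an abundant surface protein, and the identically stained untagged cells would reveal it.

I also wonder whether such small cells will be bright enough. The 125 ng of antibody gives roughly 33 nM, or 700,000 molecules per cell, so supply is ample, and several thousand bound antibodies should be detectable.

I expect two populations among live singlets on a logarithmic fluorescein axis. About half will overlap the untagged control's single dim peak, and about half will form a brighter, probably broader peak reflecting varying amounts of displayed VapA. Any overlap between the tails would put the scored positive fraction slightly below 50%.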